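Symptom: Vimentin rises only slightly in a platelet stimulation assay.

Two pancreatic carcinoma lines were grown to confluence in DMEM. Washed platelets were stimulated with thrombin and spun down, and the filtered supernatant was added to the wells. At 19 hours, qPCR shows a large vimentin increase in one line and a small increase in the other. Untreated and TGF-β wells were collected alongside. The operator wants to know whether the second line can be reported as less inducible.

Keep the medium as it is and analyze the experiment normally.

Medium calcium becomes a concern when intact, resting platelets are added to tumor cells. The roughly 1.8 mM in DMEM can weaken induction, probably by allowing activation before the platelets reach the monolayer. That situation calls for titrating EGTA around 2 mM just before platelet addition. Here, however, the wells received filtered supernatant from deliberately activated platelets. No platelets remain to activate early, so chelation has nothing to protect and could disturb attachment.

1. Confirm that both lines received the same supernatant batch and dilution, remained attached and have stable reference gene values. The 19-hour harvest is suitable for vimentin mRNA.

2. Subtract the reference gene Ct from the vimentin Ct to obtain ΔCt. Subtract control ΔCt from treated ΔCt to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt), provided both assays amplify with close to full efficiency.

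3. Compare untreated expression between the lines. This matters most, because cells already rich in vimentin can reach a high final level with only a small fold increase.

4. Examine the TGF-β wells. A small rise there too suggests limited inducibility through that pathway, whereas a large rise shows that the cells can respond to a sufficient stimulus.

5. Repeat with independent platelet preparations, including platelet-free buffer given the same thrombin and processing. This accounts for any direct effect of leftover thrombin.

6. To test dependence on TGF-β signaling, give additional wells 5 µM SB431542 for 30 minutes before the supernatant. Do not require E-cadherin loss, since it can persist while vimentin rises.

If the difference holds, report that the second line shows less vimentin induction by platelet releasate, and present both baselines beside the fold changes.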